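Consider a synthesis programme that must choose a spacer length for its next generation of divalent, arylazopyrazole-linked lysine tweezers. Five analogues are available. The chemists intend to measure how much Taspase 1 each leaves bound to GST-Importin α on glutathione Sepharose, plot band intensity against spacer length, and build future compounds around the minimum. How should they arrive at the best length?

A pull-down band consists of whatever prey stays on washed beads, whether or not the bait holds it. Most such tweezers stick to glutathione Sepharose, so the proposed plot cannot be read as a structure-activity relationship. A band counts only after bait-free beads, incubated with prey and compound and then washed, show neither persistent yellow colour nor altered prey retention relative to solvent.

Build the plot from fluorescence anisotropy instead. Preincubate 50 nM Cy5-labelled Taspase 1 loop peptide with 20 µM analogue, using the same isomer throughout. This order matters because practical experience is that tweezers fail to displace tight complexes. Titrate Importin α to saturation at constant peptide and compound concentrations, recording intensity because quenching alone is not competition. Fit the quadratic binding equation and divide each apparent KD by the solvent-only KD. Plot these ratios with confidence intervals, treating unresolved lengths as tied.

A dilute peptide may be easier to block than the whole protein. Choose the spacer with the largest reproducible shift, and commit to synthesis once a resin-free assay confirms it on full-length Taspase 1.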